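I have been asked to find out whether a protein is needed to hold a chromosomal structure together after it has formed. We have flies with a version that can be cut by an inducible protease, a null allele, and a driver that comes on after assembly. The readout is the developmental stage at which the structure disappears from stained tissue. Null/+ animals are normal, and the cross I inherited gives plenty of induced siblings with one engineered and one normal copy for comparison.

A quick comparison with those siblings could understate the effect by about half. Null/+ animals build with protein that stays whole, but engineered/+ animals build with some subunits that I will then destroy. Perhaps each attachment needs several intact complexes, although that is unproven. My baseline has to come from animals in which no target is destroyed.

1. I will make the engineered protein the sole source in my main group.
2. Above all, I will collect siblings of each target genotype that lack the driver or protease. That means keeping the transgene heterozygous in the parent or running a second cross.
3. I will express the protease in animals with only wild-type target to look for toxicity.
4. I will examine uninduced null/+ animals to address dosage separately.
5. I will treat induced engineered/+ animals as another experimental group, expecting an intermediate result.
6. I will repeat the work with a second cleavage position and with deGradFP on a GFP-tagged version. A defect in heterozygotes need not mean that the fragments are poisonous, and seeing it again after degradation would make that unlikely.

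Before interpreting anything, I need to see normal assembly and agreement among the uninduced, toxicity and dosage controls. I also need a fixed endpoint. For the oocyte synaptonemal complex, that would be nucleoplasmic C(3)G with only dots on chromatin, since centromeric patches linger, and I would stage chambers by size in equatorial sections. Shifts may be smaller than one stage, so I would score about 30 ovarioles per genotype and run a Mann-Whitney test against each matching uninduced group.

The support for this comes from cohesin expressed from tubulin-promoter transgenes in one tissue, and other labs' results are mixed. Endogenous tagging could change the engineered share, and a protein that acts singly or exchanges quickly might be protected by the normal allele. Step 5 will tell me what holds for ours.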